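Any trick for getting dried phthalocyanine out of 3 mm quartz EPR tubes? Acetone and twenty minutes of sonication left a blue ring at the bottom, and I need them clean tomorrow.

Concentrated sulfuric acid is your best bet. Unsubstituted phthalocyanines are practically insoluble in acetone, but the acid protonates and dissolves them without harming quartz. Work in a hood with goggles, a lab coat and acid-resistant gloves.

- Rinse out the acetone with water and dry the tubes, since diluted acid works poorly.
- Deliver 0.1 to 0.2 mL of 95 to 98% acid to the bottom with a long glass pipette or thin PTFE tubing, covering the ring.
- Stand the tubes in a beaker for 30 minutes at room temperature, mixing occasionally with the pipette. The acid should turn green or yellowish brown.
- Pipette it out and repeat until it stays colourless. Don't add water before then, or the pigment will precipitate back onto the wall.
- Add the washings slowly to ice and collect them as acid waste. Rinse the drained tubes with deionized water until neutral, then with methanol.
- Blow nitrogen down to the bottom and dry for an hour or two at about 110 °C.

If the ring survives, leave it under fresh acid overnight, labelled and in the hood. For a phthalocyanine with solubilizing groups, you may be able to skip the acid: try chloroform or THF for alkylated ones, and water or dilute ammonia for sulfonated ones. Plain zinc phthalocyanine often comes off in pyridine or warm DMF.

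The last resort is a little fresh piranha, if your lab has a procedure for it. The tubes must be open and completely free of solvent, because acetone and peroxide can react explosively, and bubbles can eject liquid from such a narrow bore. Avoid chromic acid, which leaves paramagnetic chromium, and HF or hot alkali, which etch quartz.

Before loading tomorrow's samples, run each tube empty at your measurement settings, with the laser on if you use one. Copper phthalocyanine in particular can give a signal after all visible colour has gone.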